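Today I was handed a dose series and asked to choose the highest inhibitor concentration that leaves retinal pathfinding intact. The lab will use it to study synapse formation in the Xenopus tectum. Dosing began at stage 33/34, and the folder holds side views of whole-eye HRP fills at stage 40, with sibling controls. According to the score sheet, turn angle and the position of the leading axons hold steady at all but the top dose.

What I need is a dose that delivers a normal supply of axons to the tectum. The sheet only tells me that some get there. If many stop at the diencephalic turn, the others could preserve both scores, and we would later mistake missing input for a synaptic defect.

I'll recode the images and use the controls to decide where the turn lies, what counts as an edge and where to stop looking. For each well-filled brain, I'll divide the tract's maximum width after the turn by its width at the turn, both taken square to its course. Nothing passing means zero, and tracts ending before the turn get their own tally.

Then I'll plot that ratio against dose, expecting roughly 1 in controls. Where it drops, I'll check the raw widths and look for tips piled at the turn. I'll recommend the highest dose that stays close to controls without misrouting. Since loose bundles can disguise lost axons, I'll also inspect that dose for spreading before signing off.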